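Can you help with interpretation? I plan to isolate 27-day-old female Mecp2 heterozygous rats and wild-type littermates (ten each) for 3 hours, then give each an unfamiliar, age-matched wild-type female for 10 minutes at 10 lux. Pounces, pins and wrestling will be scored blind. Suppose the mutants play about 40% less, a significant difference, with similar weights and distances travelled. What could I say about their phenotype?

Your design suits the question well. Play is near its peak at this age, brief isolation raises the motivation for it, dim light limits anxiety, and both genotypes meet the same kind of partner.

I would first ask whether the mutants are simply less able to play. Sluggishness or small size sufficient to remove 40% of their play should show up in distance travelled or weight, and both are similar. Poor smell is also an unlikely explanation, since rough-and-tumble play in juvenile rats depends mainly on touch and largely persists without olfaction. A partner in the same small arena is easy to find.

Report the three measures separately, with confidence intervals, because pounces reflect initiation, while pins and wrestling also depend on how the partner responds. You can say that Mecp2 heterozygous females have a juvenile social play deficit, playing about 40% less than their wild-type littermates at 27 days, which is not explained by reduced general activity or body size.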